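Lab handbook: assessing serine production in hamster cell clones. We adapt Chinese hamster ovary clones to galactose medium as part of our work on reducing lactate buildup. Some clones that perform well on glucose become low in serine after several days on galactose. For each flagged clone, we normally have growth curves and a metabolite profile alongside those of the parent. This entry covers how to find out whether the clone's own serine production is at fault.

Low serine readings arise when synthesis or uptake fails to keep pace with consumption, so isolating synthesis requires a tracer. It must reach the precursor, 3-phosphoglycerate (3-PG). Glutamine supplies little label there even over days, and galactose is slow to enter glycolysis. We therefore grow on galactose and label briefly with glucose.

1. **Establish the phenotype in unlabeled galactose.** Allow roughly 72 hours, and start slow clones at higher density so that final cell numbers agree.
2. **Titrate [U-¹³C₆]glucose on spare wells.** Take the lowest dose giving strong 3-PG labeling, to minimize the disturbance.
3. **Spike a small volume of concentrated tracer into each culture.** Never wash or refeed, since that alters the conditions behind the defect.
4. **Stop separate wells at 10 and 30 minutes, at least in triplicate.** Timing matters most. Glucose labels 3-PG within this window, and a block acquired over days can still be seen, whereas long exposure may erase it.
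5. **Run the extracts.** Use ion chromatography–MS for the phosphorylated compounds, 3-PG and phosphoserine, and HILIC–MS for serine.
6. **Compute labeled fractions.** Remove the natural-abundance contribution and divide M+3 by the summed M+0 to M+3 signals, because intact glucose-derived units carry three labeled carbons.
7. **Inspect 3-PG first.** When it is well and equally labeled, weaker product labeling places the block downstream. Otherwise, normalize product fractions to the 3-PG fraction, treating the result as approximate.
8. **Select the informative time.** The early sample is better when phosphoserine saturates, and the late one when serine from the medium dilutes the label.
9. **Profile cultures without the spike.** High 3-PG with low phosphoserine and serine suggests that the block preceded the glucose.

Report the outcome as relative routing of fresh glucose into serine. It gives neither absolute flux on galactose nor the normal carbon source, and it may miss quickly reversed defects. The approach is only lightly validated, so confirm important findings with enzyme assays.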